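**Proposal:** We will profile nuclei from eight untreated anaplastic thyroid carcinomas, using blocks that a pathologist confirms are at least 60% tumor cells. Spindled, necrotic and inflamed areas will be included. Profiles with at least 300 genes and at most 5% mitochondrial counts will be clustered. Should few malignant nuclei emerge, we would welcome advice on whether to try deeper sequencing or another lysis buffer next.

**Review:** Most readers would suspect that the blocks had missed the cancer, but your pathology requirement answers that.

I would look at what is thrown away ahead of clustering. A preset threshold suited to ordinary signals can remove a whole category of valid ones while leaving plausible output. In metabolite mass spectrometry, a default intensity filter on some instruments keeps most main ions but deletes the faint companions needed to assign their masses.

Your equivalent is the mitochondrial limit, and its casualties would be nuclei from regions already dying in the patient. You would see tidy clusters with too few cancer cells, and blame extraction or depth for nuclei that you had successfully sequenced.

In necrotic anaplastic tumors, high-mitochondrial profiles can make up most of a sample and contain much of its malignant population. Please look there before preparing anything new. Keep your gene floor, but raise the ceiling to about 50%, which is a precedent and has not been optimized. Regress out mitochondrial percentage, cluster, and examine any remaining high-mitochondrial group for lineage and copy number changes. Budget for cleaved caspase-3 staining of adjacent sections to test for death in the tissue. Keep the corroborated populations, excluding low-complexity clusters that cannot be identified.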